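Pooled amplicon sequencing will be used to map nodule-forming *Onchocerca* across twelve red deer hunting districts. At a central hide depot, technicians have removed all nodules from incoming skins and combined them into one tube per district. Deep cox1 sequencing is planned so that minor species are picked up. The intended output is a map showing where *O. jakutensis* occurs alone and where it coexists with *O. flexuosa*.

No district will be mapped as having *O. jakutensis* alone on the strength of depot pools. Its nodules cling to skins, but those of *O. flexuosa* largely stay in the back-muscle fascia, and no read depth detects worms that never entered the tube. We will therefore visit skinning sites and build separate hide and carcass pools from the same deer, searching the untrimmed back and thighs. Coexistence will be assessed from both pools together. Districts without carcass material will be labelled "not adequately sampled" for *O. flexuosa* unless it is detected.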